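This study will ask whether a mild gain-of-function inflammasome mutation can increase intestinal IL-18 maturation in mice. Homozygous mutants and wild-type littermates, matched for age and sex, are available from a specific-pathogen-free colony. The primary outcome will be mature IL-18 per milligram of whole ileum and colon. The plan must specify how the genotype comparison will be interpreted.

Any negative tissue result will be reported as specific to its housing. In some mild mutants, an excess undetectable in colonized intestine appears under germ-free conditions, where wild-type IL-18 almost vanishes. Littermate matching leaves the microbial background in place.

Because this line may differ, we will first add serum assays and colonic epithelial blots. If only serum IL-18 or precursor differs, we will rederive the line and compare both genotypes germ-free alongside colonized groups. We will estimate the genotype difference within each housing and will not extend a germ-free excess to colonized mice.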